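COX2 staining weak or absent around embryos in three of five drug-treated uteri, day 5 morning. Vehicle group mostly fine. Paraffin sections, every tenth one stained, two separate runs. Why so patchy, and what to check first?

The likeliest cause is sampling, possibly combined with delayed attachment in treated mice. COX2 on day 5 morning occupies a small patch of epithelium and stroma around the blastocyst, and every tenth section can catch the embryo's edge while missing the strongest signal. Run variation comes next, especially as some vehicle samples were imperfect, though true suppression remains plausible.

First check whether the three weak uteri shared a staining run or fixation batch. Then stain the sections flanking each embryo, all in one run, with a known positive site and a no-primary control. Use fresh retrieval buffer and identical development times, and score blind, treating each mouse as one replicate.

If the signal appears, it was sampling or staining, so in future locate embryos first and stain consecutive sections. If vehicle sites are weak too, compare citrate pH 6 with Tris-EDTA pH 9 retrieval and standardize fixation to about 24 hours. Ptgs2 in situ hybridization is a good fallback.

If only treated sites stay negative, look at the morphology and dosing records. A free blastocyst in an open lumen suggests delayed or failed attachment, whereas an attached embryo without COX2 suggests impaired induction. Next time, inject blue dye and collect on both days 5 and 6, since recovery by day 6 indicates delay.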